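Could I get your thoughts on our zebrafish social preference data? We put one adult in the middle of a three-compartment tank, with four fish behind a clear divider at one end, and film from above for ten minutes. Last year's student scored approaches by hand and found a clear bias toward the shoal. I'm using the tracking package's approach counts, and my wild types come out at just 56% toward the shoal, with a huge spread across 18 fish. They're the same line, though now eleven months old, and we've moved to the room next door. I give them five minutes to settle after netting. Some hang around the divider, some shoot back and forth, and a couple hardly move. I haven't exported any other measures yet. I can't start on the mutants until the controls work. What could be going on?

My best bet is that the package's approach count measures something different from what the student scored. A fish that stays by the shoal may earn just one approach, while one shooting back and forth earns dozens at both ends, pulling the result toward 50%.

Export time spent within about two body lengths of each divider, and calculate shoal-zone time as a fraction of time in both zones. Also hand score six varied videos by the student's rules, and run last year's videos through the package if you have them. That should separate these causes, in order of likelihood.

- If zone time or hand scoring shows a clear preference, the counts are the problem. Use zone time as your main measure. Overlay the tracks to check that the zones fit and the tracker isn't jumping to shoal fish or reflections. If you need approaches too, require a one-second stay and a clear exit before counting another.
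- If preference is weak by both methods but improves late in the trial, the fish are probably still stressed, which fits the freezing and dashing. Give them an hour in the room and 15 to 20 minutes in the tank with the shoal hidden. Transfer them in a cup, and use system water at 26 to 28 °C.
- If fish favor one end of the room, suspect uneven light, reflections or passing people. Test a few with no shoal, then screen the tank, light it evenly and alternate the shoal end between fish.

Age is an unlikely explanation, since eleven-month-old adults should still shoal well. Set an immobility exclusion rule before testing mutants, and report exclusions by genotype because freezing could itself be a phenotype.

If zone time rescues your existing 18 videos, you can start the mutants alongside wild-type siblings. Otherwise, try eight to ten fresh wild types with the gentler procedure, and go back to the old room if that fails.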